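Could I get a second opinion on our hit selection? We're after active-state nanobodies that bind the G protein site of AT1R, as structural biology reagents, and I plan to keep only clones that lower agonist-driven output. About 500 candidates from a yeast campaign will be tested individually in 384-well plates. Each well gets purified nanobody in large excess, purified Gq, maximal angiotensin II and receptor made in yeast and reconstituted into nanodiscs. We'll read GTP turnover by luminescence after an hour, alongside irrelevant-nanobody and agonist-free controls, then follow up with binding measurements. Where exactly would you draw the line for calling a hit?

I first want to be sure that the desired nanobody would lower output. Stabilising the active receptor sounds stimulatory, but a nanobody occupying the G protein cavity excludes Gq, and in large excess it should reduce turnover. Very weak binders may escape, though they would also be less useful for structural work.

Can it reach that site? Nanodiscs expose both receptor faces, and purified protein avoids any need to fold or express inside a cell. Receptor made in yeast could be partly inactive, and Gq exchanges nucleotide slowly, but either problem would appear as a poor separation between the irrelevant-nanobody and agonist-free wells. The same controls provide the scale for judging inhibition.

Some inhibitors will act elsewhere, by blocking angiotensin, favouring the inactive receptor or binding Gq. Maximal agonist disfavours the first two without excluding them. That is acceptable in a primary screen, because the planned binding measurements can identify clones that bind receptor preferentially with agonist present. I see no good reason to abandon selection for inhibition.

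For the cutoff, the usual luminescent assay measures remaining GTP, so hits should be brighter. On each plate I'd set the median of irrelevant nanobody plus agonist to zero inhibition and the agonist-free median to 100 percent. With 500 candidates, three standard deviations would admit only about one chance hit if the noise is roughly normal, and a true competitor in excess should manage a substantial effect.

I would go ahead as planned, calling a hit at 50 percent or greater inhibition of agonist-dependent turnover, provided it also lies at least three standard deviations from the irrelevant-nanobody control. The 50 percent is a practical choice, but I'm confident about the direction.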